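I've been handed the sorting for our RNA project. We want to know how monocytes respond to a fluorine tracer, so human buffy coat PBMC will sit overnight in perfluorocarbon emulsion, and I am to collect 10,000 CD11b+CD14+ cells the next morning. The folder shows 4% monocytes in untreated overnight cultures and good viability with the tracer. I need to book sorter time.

My first figure was 250,000 live events, but labeling can shrink the measured monocyte share about tenfold while viability stays high, even with scraping and low-attachment plastic. I'll budget on 5% of baseline: 10,000 / (0.04 × 0.05) is five million live events, before allowing for staining and sorting losses. That factor has little evidence behind it, so I'll first check absolute monocyte recovery in paired cultures from several donors. If most monocytes are missing, sorting longer won't make my RNA representative.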